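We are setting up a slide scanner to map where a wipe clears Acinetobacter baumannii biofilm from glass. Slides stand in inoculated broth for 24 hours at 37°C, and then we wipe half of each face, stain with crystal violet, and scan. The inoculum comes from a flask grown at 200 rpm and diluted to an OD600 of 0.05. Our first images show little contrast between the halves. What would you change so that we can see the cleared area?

I would change the flask's incubation before adjusting the scanner. Cells from a shaken starter build much less biofilm on glass in a day than cells from a still one, and matching their density does not remove the difference. Keep the flask motionless at 37°C for about 24 hours, mix it only when harvesting, and dilute immediately to 0.05 in fresh broth. Prepare every run this way. The unwiped halves should stain more heavily, but check the margin on your scanner using three independent, age-matched starters grown each way.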